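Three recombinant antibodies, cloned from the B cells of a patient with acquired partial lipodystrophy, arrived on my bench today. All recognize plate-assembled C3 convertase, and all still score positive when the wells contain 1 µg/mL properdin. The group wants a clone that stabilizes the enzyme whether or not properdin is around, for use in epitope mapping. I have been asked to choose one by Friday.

Any of these could be the wrong choice. An antibody can bind detectably at this low properdin dose yet barely stabilize anything at serum levels. Picking the brightest well would not exclude that inhibited type.

So I will spike equal amounts of each clone into normal serum with and without a properdin inhibitor, assemble convertases on rabbit red cells with C5 blocked, and develop lysis in a second incubation. Each time course gets scored after its own control falls to background, roughly twenty minutes later when properdin is blocked. My cutoff for the ratio to matching pooled serum will be the healthy donors' mean plus three standard deviations.

I want convincing stabilization both ways, confirmed using depleted serum. A clone that needs properdin is dependent. One that is strong without it and weak or silent with it is inhibited.

I will also repeat the ELISA across 0–16 µg/mL properdin, subtract C3b-only wells, scale to the zero dose, and fit three-parameter logistic curves. Independent binding should resist higher doses, but the evidence is slim, so typed patient IgG goes on the same plate.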